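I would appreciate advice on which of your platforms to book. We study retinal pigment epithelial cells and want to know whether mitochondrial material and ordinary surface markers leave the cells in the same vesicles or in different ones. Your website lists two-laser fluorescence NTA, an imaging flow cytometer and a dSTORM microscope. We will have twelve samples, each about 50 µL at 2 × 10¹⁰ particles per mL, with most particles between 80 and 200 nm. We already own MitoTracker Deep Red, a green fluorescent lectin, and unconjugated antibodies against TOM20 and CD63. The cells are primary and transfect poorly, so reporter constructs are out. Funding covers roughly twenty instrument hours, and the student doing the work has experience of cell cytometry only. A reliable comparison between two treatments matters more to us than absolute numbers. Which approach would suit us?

Book the imaging flow cytometer. It measures both markers on thousands of individual particles and builds on your student's experience. It will miss the dimmest vesicles, but that is acceptable for comparing treatments at fixed settings. Two-laser NTA can establish overlap only with a dedicated colocalization mode and may miss faint antibody signals, while dSTORM is too slow for twelve samples on your budget.

Directly conjugate your antibodies, using carrier-free stocks, with Alexa Fluor 647 for TOM20 and Alexa Fluor 488 for CD63. Start with 5 to 10 µL of sample and 1 to 10 µg/mL antibody for an hour, spinning the antibodies beforehand to remove aggregates. Pilot mild saponin permeabilization too, since TOM20 may be enclosed. I would omit MitoTracker, which is not reliably specific in vesicles, and the lectin, which can aggregate them. If you do try them, incubate with MitoTracker first, because the lectin concanavalin A can suppress another mitochondrial dye, MitoLite, when they are added together. Your pair may be unaffected, so check each channel's counts against its single stain.

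Acquire at 60× on the slowest speed. Include unstained, single-stained, isotype, antibody-only and detergent controls, plus a dilution series to exclude coincidence. Isolated mitochondria make a useful TOM20 positive control. Compare the fraction of TOM20-positive events carrying CD63, with both treatments in every session.

Allow five hours for training and optimization, ten for samples, and five for staff-assisted dSTORM on one sample per treatment to check that double positives are single vesicles. If TOM20 proves too dim in the pilot, move the remaining hours to dSTORM on fewer samples.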